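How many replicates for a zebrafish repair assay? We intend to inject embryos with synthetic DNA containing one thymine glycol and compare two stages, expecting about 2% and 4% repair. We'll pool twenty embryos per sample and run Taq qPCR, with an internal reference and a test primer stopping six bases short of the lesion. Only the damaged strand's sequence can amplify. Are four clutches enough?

Best answer: That depends on your blank, because you're using a copying barrier to keep the majority of molecules quiet. Any leak adds signal, with its own scatter, and replication won't remove the offset.

Thymine glycol typically leaks enough in this layout to mimic 6% repair. I'd suspect the same for DNA from fish, making your twofold difference look like 8% against 10%, about a third of a cycle.

Before counting clutches, try a primer running over the lesion and ending one base beyond, with A opposite the glycol. With non-proofreading Taq this can give five to six cycles of discrimination, or 2–3% background, perhaps because the terminal pair is distorted. Avoid proofreading mixes, which give about one cycle. Verify the position by screening −1 to +2 on pure templates, then spike 0%, 2% and 4% undamaged mixtures into embryo DNA. Once those resolve, choose your replicate number from the variation in a small pilot.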